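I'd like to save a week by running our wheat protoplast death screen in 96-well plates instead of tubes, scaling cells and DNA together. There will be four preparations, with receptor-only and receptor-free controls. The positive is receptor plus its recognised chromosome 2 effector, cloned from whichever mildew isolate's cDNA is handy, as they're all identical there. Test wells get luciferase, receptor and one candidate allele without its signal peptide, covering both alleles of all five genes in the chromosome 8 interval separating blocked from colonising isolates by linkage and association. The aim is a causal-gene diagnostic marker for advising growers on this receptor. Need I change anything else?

Moving from tubes to plates changes mixing, evaporation and the number of cells per reading. Controls and candidates share those changes, however, and with cells and DNA scaled together, the positive control across four preparations will show whether death remains detectable. A separate format trial would add little. The source of the positive effector's cDNA is also immaterial to the clone, because the sequence is identical among isolates.

That identity has a larger consequence. Colonising isolates carry the same recognised chromosome 2 effector as blocked isolates and, if it can be cloned from any isolate's cDNA, they also express it. They therefore grow despite possessing something the receptor detects. A second recognised effector on chromosome 8 would not readily explain this, since losing it would leave the first trigger in place. The more economical explanation is that the interval modifies recognition, most plausibly through a suppressor active in colonising isolates.

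The isolates thus differ at chromosome 8 with the chromosome 2 effector present, whereas the test wells compare those alleles with it absent. A suppressor would have no death response to suppress. All ten constructs could give the same luciferase signal as receptor alone, with every control working, and the causal gene would be missed. Suppression remains an inference, but the present layout cannot test it, and a marker for growers needs to track whatever actually permits colonisation.

The screen should go ahead in plates, with each candidate allele also tested alongside both receptor and chromosome 2 effector. Those wells should be compared with receptor plus effector made up to the same total DNA with empty vector, so that plasmid dilution cannot mimic rescue. The planned wells without the effector will still reveal direct recognition or a general effect on luciferase. The gene to take forward for the marker is one whose colonising-isolate allele restores luminescence in the presence of the effector while its blocked-isolate allele does not.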